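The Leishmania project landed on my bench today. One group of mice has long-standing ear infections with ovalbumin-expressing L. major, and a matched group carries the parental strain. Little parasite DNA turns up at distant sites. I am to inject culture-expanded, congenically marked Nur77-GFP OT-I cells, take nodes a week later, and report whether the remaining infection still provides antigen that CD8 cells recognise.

Most people would first compare GFP between ear-draining and distant nodes. I see two risks there. The reporter can look identical with and without antigen despite severalfold differences in proliferation, and distant nodes can contain just as many divided cells. Both cautions come from Toxoplasma, so I need to check them here. I will load the cells with violet division dye immediately before injection and measure the percentage of donors that lose it completely. Only a repeatable excess over the same nodes in parental-infected mice will count as recognition.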